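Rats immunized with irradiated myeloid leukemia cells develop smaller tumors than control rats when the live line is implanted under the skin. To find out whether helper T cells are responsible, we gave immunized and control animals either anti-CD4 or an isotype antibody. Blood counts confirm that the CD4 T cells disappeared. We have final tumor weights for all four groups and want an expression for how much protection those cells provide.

The usual calculation credits every antibody effect to host cells, yet a tumor of any lineage may carry the target too.

Let B be mean log tumor weight in isotype controls. Immunization subtracts H through CD4 cells and R through everything else. Suppose anti-CD4 also acts directly on the tumor, subtracting K₀ in controls and K₁ in immunized rats.

| Antibody | Control | Immunized | Protection |
|---|---|---|---|
| Isotype | B | B − H − R | H + R |
| Anti-CD4 | B − K₀ | B − R − K₁ | R + K₁ − K₀ |

The apparent contribution is therefore H − (K₁ − K₀). Killing changes the burden that immunity faces, so the K terms need not cancel, and essential cells can appear useless.

You must establish that both terms vanish. Stain the implanted stock and tumors from untreated rats with the depleting clone, excluding dead cells and host leukocytes. Include Fc blocking, an isotype and splenocytes as a positive control.

If the leukemia is negative, the subtraction estimates H. If it is positive, repeat with a CD4 knockout line, after confirming preserved growth and protection and no direct antibody effect. Until then, unchanged protection leaves H undetermined.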